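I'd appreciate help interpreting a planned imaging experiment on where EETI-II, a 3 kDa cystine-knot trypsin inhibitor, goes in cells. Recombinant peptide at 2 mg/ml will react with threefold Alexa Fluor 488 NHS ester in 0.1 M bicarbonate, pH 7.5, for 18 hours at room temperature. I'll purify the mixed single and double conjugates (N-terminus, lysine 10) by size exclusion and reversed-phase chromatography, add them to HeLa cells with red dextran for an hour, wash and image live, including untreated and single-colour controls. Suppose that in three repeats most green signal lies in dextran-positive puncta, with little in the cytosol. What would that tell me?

It would tell you that labelled EETI-II enters HeLa cells by endocytosis and, at one hour, remains mostly in endosomal or lysosomal compartments, with little escape into the cytosol.

Dextran marks compartments filled by fluid uptake, so overlap places the peptide in that pathway. It is consistent with macropinocytosis or other fluid-phase entry, although it doesn't identify the route, because different routes converge on the same endosomes. Live imaging avoids redistribution during fixation, your controls cover autofluorescence and bleed-through, and Alexa 488 stays bright in acidic vesicles.

Could the green signal be dye that is no longer on the peptide? That would require substantial carryover or rapid degradation. Your two purification steps should remove free dye, the amide linkage is stable, and the cystine knot resists proteolysis, so this is unlikely to account for the pattern within an hour. Having both single and double conjugates doesn't alter the reading either. A small cytosolic fraction could lie below detection, but the main destination would be the endocytic compartments.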